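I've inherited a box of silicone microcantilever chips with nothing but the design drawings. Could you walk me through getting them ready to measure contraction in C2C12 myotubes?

Check for stuck or torn beams, then measure their thickness optically, since stiffness depends on its cube. Calibrate two or three by AFM, as silicone stiffens with age.

Disinfect in 70% ethanol, rinse, plasma treat for about 30 seconds and immediately coat with 20 µg/mL laminin for an hour. Keep them wet afterwards. Seed around 25,000 cells/cm², switch to 2% horse serum near confluence and differentiate for about a week. If myotubes peel, anchor the coating with sulfo-SANPAH.

Pace at 1 Hz with 5 to 10 ms pulses, raising the voltage until twitches plateau, and film at 100 frames per second. For cells pulling on the tip, force is stiffness times deflection. For cells lying along the beam, use curvature and a modified Stoney equation.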